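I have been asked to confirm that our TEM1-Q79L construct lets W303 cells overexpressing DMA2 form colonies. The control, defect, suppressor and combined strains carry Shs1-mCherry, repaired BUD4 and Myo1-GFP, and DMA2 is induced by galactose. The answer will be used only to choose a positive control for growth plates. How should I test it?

These strains share one customized background, which could add effects of its own. An inbred fly stock can hatch so poorly that, used as the sole control, it conceals a mutant's harm to embryos.

There is such an effect here. With full-length Bud4, hyperactive Tem1 fails to restore division as measured by flow cytometry, although it succeeds with W303's native truncation. To mislead me, however, the allele would have to change the outcome I am asked about. I need only colonies, and this suppressor restores proliferation with either allele.

I will therefore use the four existing strains. I will match their densities, spot tenfold dilutions on glucose and galactose, and look after two or three days for better growth of the combined strain than the defect alone on galactose. I will record that as rescue of colony formation.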